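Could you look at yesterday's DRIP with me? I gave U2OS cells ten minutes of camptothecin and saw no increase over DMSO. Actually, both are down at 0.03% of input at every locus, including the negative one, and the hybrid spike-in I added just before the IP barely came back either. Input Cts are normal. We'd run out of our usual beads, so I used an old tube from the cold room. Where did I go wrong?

My bet is the old beads. Your spike-in went in just before the IP and still didn't come back, while the inputs are fine, so the failure lies in capture or recovery. The beads may have dried out, frozen or degraded, or simply have the wrong coating. This run tells you nothing about camptothecin yet.

Check that the label says protein A or G, then incubate old and fresh beads with a couple of micrograms of S9.6 each for an hour. Wash, boil in sample buffer and run a Coomassie gel. Antibody chains from only the fresh beads would settle it.

If both bind, suspect omitted or inactive antibody, then the buffer. Try another aliquot in fresh 10 mM sodium phosphate pH 7, 140 mM NaCl and 0.05% Triton. If your inputs skipped elution and cleanup, check those too, especially the proteinase K and whether ethanol was added to the column wash.

Before treating more cells, run one IP on leftover DMSO DNA plus spike-in, using about 4 µg DNA, 5 µg S9.6 and 40 µl fresh beads. You want a few percent of input at a positive locus, roughly tenfold above the negative. And if you kept yesterday's unbound supernatants cold, hang on to them. The hybrids are probably still there, so fresh beads may rescue the experiment.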